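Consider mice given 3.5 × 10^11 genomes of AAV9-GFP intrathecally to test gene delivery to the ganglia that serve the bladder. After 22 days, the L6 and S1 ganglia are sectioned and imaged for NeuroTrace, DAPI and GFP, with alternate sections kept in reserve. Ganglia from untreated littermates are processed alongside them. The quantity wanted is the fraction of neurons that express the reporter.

A neuron enters a NeuroTrace count only if it retains its stain, which some intensely GFP-positive neurons fail to do at such doses.

Suppose there are T surviving neurons, a fraction p are positive, and a fraction m of those positives lack staining. Outlining finds N = T(1 − pm) neurons, including P = Tp(1 − m) positives. Thus P/N = p(1 − m)/(1 − pm), which understates p. Hypothetically, missing a quarter of positives turns 80% into 75%.

Both counts lack the same Tpm cells, and these remain visible in GFP. So outline with GFP hidden, then overlay unsaturated GFP images and count A additional positives with neuronal morphology and a nucleus, using one threshold from the untreated ganglia. Since A estimates Tpm, report 100 × (P + A)/(N + A) alongside 100 × P/N per animal. This correction is unvalidated, and m may be small, so estimate it as A/(P + A).

Finally, T excludes neurons already replaced by satellite cell nodules. Stain the reserved sections with hematoxylin and eosin and score them blind. If lesions appear, state that the percentage refers to survivors.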